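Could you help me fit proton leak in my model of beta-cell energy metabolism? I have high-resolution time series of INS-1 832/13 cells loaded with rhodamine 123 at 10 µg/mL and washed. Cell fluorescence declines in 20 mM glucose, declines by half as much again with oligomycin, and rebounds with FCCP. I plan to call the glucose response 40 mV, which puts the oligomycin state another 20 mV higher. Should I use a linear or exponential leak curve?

Remeasure the oligomycin step inside the nuclei before fitting either curve, because those extra 20 mV may not exist. Your calculation assumes that quenching keeps mitochondrial emission fixed. Oligomycin can reduce that emission without raising potential, and mitochondria so dominate the cell's light that slight dimming resembles a large response.

1. Apply a spatial high-pass filter that keeps mitochondria and discards diffuse light.
2. Project the maximum across all filtered frames, and select nuclear areas that remain free of mitochondria.
3. In the original images, calculate (F − background)/(baseline F − background) for those areas. This follows cytosolic dye, falling with hyperpolarization and rising with FCCP.
4. Overlay the filtered mitochondrial and whole-cell signals. A decline confined to those two should not enter your model as a voltage increase.

Even the nuclear signal cannot be scaled proportionally into millivolts. Obtain fitting values from nonquenching TMRM with a plasma membrane potential indicator, calibrated using a kinetic redistribution model and measured mitochondrial volume fraction and dye binding. Should oligomycin add nothing, potential may already be near its ceiling, so do not set ATP synthesis to zero.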